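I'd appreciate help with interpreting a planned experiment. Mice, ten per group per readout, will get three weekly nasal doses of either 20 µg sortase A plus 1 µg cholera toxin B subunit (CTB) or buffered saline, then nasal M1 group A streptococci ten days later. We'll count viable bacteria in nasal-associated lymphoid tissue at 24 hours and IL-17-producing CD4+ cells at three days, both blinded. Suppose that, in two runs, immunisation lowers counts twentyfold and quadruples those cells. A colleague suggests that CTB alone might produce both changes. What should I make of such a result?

Your colleague's idea has a basis, since CTB can promote Th17 responses and a saline control doesn't separate adjuvant from antigen. The question is whether it could do this much, this late.

For nonspecific protection, 1 µg of CTB would have to leave the tissue able to cut bacterial counts by 95% ten days after the last dose. Acute cytokine and neutrophil responses usually subside in roughly one to three days, so the wait is several times their duration. Contaminating holotoxin could strengthen them, but even 0.1% would be only 1 ng per dose, and recombinant CTB has none. Some innate conditioning may linger, though a twentyfold effect is a lot to expect from it.

CTB could also leave behind Th17 cells specific for itself, which would be counted if you stimulate with PMA and ionomycin. However, streptococci supply no CTB to recall them, so they would have to quadruple the total through persistence or bystander activation. Sortase-specific memory cells do meet their antigen at challenge. They can release IL-17 and recruit neutrophils within the first day, and a fourfold expansion takes only two doublings, or a few more for a small starting subset, at roughly 8 to 12 hours each. That fits within three days, whereas a primary response needs roughly five to seven. CTB might therefore add to the cell count, but it is a weaker explanation for both changes together.

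I would conclude that sortase A plus CTB reduces early colonisation and increases local IL-17-producing CD4+ cells, most likely through sortase-directed immunity with CTB acting as adjuvant. I would expect CTB alone to give bacterial counts much nearer those of saline. Report the effect as that of the combination, and include a CTB-only group in one run if you want to claim formally that sortase A is required.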